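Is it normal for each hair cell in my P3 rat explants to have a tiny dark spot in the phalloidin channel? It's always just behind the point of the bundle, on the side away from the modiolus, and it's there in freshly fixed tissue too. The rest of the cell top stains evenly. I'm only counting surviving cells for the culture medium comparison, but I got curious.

Yes, that's normal. You're seeing the fonticulus, a small gap in the actin-rich cuticular plate where the basal body anchors the kinocilium. Phalloidin labels filamentous actin, and the basal body and kinocilium are built from microtubules, so the spot stays dark. It sits behind the point of the bundle, away from the modiolus, because the kinocilium marks the direction in which each hair cell is polarized.

It has no bearing on survival, so count those cells as usual. If you'd like to see what's there, stain a spare explant for acetylated tubulin to show the kinocilium, which is still present at P3.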